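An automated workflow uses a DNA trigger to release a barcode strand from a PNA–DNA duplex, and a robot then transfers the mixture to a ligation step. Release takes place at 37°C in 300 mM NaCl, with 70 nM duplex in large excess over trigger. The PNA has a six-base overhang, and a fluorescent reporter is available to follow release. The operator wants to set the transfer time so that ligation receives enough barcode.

The usual approach is to assume 10⁶ M⁻¹s⁻¹ and transfer after a minute, but that rate belongs to all-DNA exchange. Most of the trigger will still be unreacted, and the shortage of barcode can look like a ligase fault.

Correct the overhang first by remaking it with ten bases. Release from PNA does not level off at six, and the four extra bases can bring up to roughly tenfold more speed. Avoid purine-rich or self-complementary PNA, which may aggregate or fold.

Next, lengthen the hold, since even the redesigned duplex will hardly attain 10⁵ M⁻¹s⁻¹. Ninety percent release requires 2.3/(kR), with R the duplex concentration. At 70 nM, budget between five and a half minutes and about 18, the latter assuming 3 × 10⁴ M⁻¹s⁻¹.

Treat this as provisional, because it generalises from limited sequences and conditions. Track a clean trigger for an hour or more, determine full release separately, and fit a single exponential. Doubling the duplex should double the fitted k_obs. Program the transfer no earlier than 2.3/k_obs at your working concentration.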